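Dear student,

A hasty reader calls every sequence that fails to match the host "bacterial". Yet when bacteria are sequenced amid mammalian DNA, those leftovers include repetitive host sequences, and the bacterial coverage looks better than it is.

Virologists risk a similar error when they count HIV particles by the Gag protein in culture fluid. A drug that blocks assembly can raise that figure, probably because loose Gag escapes and is counted too. Both measurements admit more than their names suggest. Now consider your plan.

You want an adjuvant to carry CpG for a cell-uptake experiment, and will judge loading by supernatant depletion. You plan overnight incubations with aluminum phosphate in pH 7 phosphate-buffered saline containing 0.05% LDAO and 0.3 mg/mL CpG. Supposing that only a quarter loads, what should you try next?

Before raising the adjuvant dose, notice that loading is defined as a remainder, and remainders collect whatever else goes unaccounted for. Your counterpart to host repeats and loose Gag is CpG removed by detergent. At 0.05%, LDAO can do this even in clear, neutral saline, apparently by precipitation. Since aluminum phosphate and CpG are both negative, even your quarter may be largely unbound, and you could waste weeks optimizing it.

Not every laboratory finds this, so first process CpG without aluminum, with and without LDAO. You need both tubes, since an ordinary control containing detergent can suffer the same loss. Less CpG in the LDAO supernatant would implicate the detergent, which you should then omit or reduce. For real loading, try positively charged aluminum hydroxide at 0.75 mg/mL in about 2 mM phosphate, letting your CpG bind before any LDAO is added.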